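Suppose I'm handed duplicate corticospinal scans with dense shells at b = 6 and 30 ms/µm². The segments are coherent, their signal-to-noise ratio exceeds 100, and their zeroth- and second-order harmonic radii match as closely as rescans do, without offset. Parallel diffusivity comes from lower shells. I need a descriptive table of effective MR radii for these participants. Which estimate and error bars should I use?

Extracellular water is the usual objection, but at these b-values its signal should be negligible.

I'm inclined to quote one estimator with rescan errors, which would hide any uncertainty belonging to that choice. Peptide simulations can agree on a wrong shape in this way, with every repeat stuck behind the same barrier. For my table to suffer, changing estimator would have to move the radius more than rescanning does. That can happen, possibly because glial processes inflate the spherical-mean radius more than the spherical-variance one.

But those are the zeroth- and second-order radii, and here they already match, under conditions where the comparison is valid. That doesn't prove a purely axonal origin, and my table doesn't claim one.

I'll use the conventional spherical-mean radius, average each person's two visits, and tabulate segment means with between-person standard deviations. Scan–rescan variation will go alongside as the measurement precision.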